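Blur a movie of mouse brain waves to half-millimetre pixels, and the waves seem to speed up, probably because opposing local delays average out. Convoluted waves gain most, enough to reverse which anaesthetic appears to give faster ones.

Or count guanine-rich motifs in a bacterial genome against an end-to-end shuffle. A genome whose guanines come in clumps scores highly, since clumps yield motifs by luck. Both rankings reward a structural trait that nobody meant to measure.

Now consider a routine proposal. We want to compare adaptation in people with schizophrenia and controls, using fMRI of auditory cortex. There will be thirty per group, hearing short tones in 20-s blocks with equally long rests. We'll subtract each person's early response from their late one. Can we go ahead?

Once again we're ranking groups on a number that structure can influence, so unequal structure could decide the ranking. In place of convoluted waves or clumped guanines, think of each response's shape: a rise, then an undershoot. If patients undershoot less, their late signal stays higher, and we announce an adaptation deficit they may not have.

Amend the analysis first. Finer sampling won't help here, because undershoots really do accumulate in the signal, even with identical onsets and adaptation. Take the transient at 4–6 s, the sustained response at 12–20 s and the offset at 26–30 s. Then see whether the group difference survives matching on offset, and supplement that with the regression sustained ~ group + transient + offset.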